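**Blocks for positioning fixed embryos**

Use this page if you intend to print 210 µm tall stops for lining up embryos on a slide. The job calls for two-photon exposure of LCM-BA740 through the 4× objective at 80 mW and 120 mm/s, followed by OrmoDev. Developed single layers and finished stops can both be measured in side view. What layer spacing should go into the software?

1. **Enter 30 µm, giving seven layers.** At 80 mW, anywhere from 50 to 200 mm/s, this keeps blocks of a few hundred micrometres in one piece. There is no need to go finer.

2. **Do not widen it to match a single layer's height.** That figure is too generous, roughly fivefold at 80 mW and 50 mm/s. Stops sliced too widely emerge low or misshapen, or disappear, probably because their layers overlap too little to withstand development.

3. **Leave power and speed as planned.** Neither a higher power nor slowing to 50 mm/s makes a wide spacing work. Reserve those adjustments for occasions when even a single layer washes off.

4. **Develop, then measure the stops side-on.** Divide their height by 210 µm and aim for a value near 1. Raising power or tightening the spacing adds height and can leave them oversized.

5. **Save the job at 30 µm and print the remaining slides.** The aim is the widest spacing that delivers complete stops near the drawn height, since additional layers cost printer time.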